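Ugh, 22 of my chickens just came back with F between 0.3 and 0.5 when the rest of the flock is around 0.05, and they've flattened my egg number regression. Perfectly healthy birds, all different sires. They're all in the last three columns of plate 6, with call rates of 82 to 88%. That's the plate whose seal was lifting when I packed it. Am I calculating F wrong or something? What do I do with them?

Your calculation is almost certainly fine, and those 22 genotypes are bad. The lifting seal probably let the wells evaporate or leak. With too little good DNA, heterozygotes get missed or called as homozygotes, which inflates F. Ordinary layers with huge false F values then drag your slope towards zero.

1. Exclude samples with call rates below 95% across the whole flock, and report that as your QC rule. Don't impute or adjust the 22, because their remaining calls are unreliable too.
2. Plot call rate and F by well for the rest of plate 6. Look also for unusually negative F or unexpected similarity between neighbours, which would suggest cross-contamination.
3. Redo the SNP filters and allele frequencies without the failed samples, then recalculate F and refit egg number, allowing for sire and hatch.
4. Regenotype the 22 from fresh blood or backup DNA that never went on that plate, with two or three good birds as controls. Their F should fall to around 0.05. If that isn't affordable, leaving them out only costs some power, provided plate position was unrelated to laying.

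For the next shipment, use a heat seal or strip caps, spin the plate down and send it frozen.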